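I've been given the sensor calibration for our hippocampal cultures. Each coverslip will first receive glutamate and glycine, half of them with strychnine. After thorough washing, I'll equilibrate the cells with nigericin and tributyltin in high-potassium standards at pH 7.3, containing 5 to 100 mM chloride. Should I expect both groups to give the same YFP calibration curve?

One group gets a blocker, and blockers can shift a readout by more than their intended action. High-dose ivermectin, meant to silence engineered neurons, cuts sleep even in mice without the working channel. Strychnine, by removing a shunt, lets glutamate depolarize further and can actually increase chloride entry. My treated cells may well take on more.

For that to matter, though, the extra chloride would have to survive until I measure. The ionophores bring internal chloride and pH to the values in each standard, whatever the cell held before.

I expect matching curves. I'll step through the standards as usual, read each ratio at its plateau, and pool both groups in one fit.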